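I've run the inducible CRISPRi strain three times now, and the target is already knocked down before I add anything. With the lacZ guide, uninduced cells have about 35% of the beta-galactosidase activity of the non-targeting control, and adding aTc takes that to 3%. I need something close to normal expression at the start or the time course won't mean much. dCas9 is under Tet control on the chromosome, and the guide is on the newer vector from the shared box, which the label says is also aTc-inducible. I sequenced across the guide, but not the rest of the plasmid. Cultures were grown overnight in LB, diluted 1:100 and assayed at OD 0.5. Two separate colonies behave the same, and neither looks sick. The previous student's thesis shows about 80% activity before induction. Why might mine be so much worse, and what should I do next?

My best bet is that the guide plasmid is titrating TetR. If it carries Tet operators at high copy without its own tetR, the chromosomal supply gets spread too thin, and both dCas9 and the guide leak. Adding tetR or using a low-copy backbone should fix that.

Next, the label may be wrong and the guide constitutive, so any leaked dCas9 is active. That calls for recloning behind a regulated promoter. Third, repression may build up overnight and persist through your short outgrowth, which longer exponential growth would relieve.

Send the vector for whole-plasmid sequencing now, and compare its origin, guide promoter and tetR with the thesis construct. Meanwhile, assay the student's strain beside yours if it survives, at both 1:100 and 1:10,000 dilution, with matched non-targeting controls. To test titration directly, measure uninduced dCas9 transcript with and without your plasmid. A rise with the plasmid supports titration, while no change points to the guide's abundance or potency.

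The quickest repair is probably to put your guide in the student's original vector. If it still leaks, weaken the guide with one or two PAM-distal mismatches, accepting a shallower knockdown, or put it under a separate inducer such as arabinose.

For the time course, follow lacZ mRNA too, because beta-galactosidase is stable and its activity falls mainly by dilution.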